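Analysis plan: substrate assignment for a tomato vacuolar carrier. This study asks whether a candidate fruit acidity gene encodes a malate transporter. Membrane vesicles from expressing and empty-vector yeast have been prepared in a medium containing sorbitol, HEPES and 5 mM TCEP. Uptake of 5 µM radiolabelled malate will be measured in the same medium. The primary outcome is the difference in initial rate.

A quick reading of background-level uptake could wrongly exclude malate as a substrate. TCEP bears three carboxylates and, although larger than malate, may block its carrier at millimolar concentrations. We will treat it as an inhibitor until tested, since the evidence comes from one bacterial transporter.

Washed vesicles from both strains will first be assayed with no reductant, 0.5 or 5 mM TCEP, or 5 mM β-mercaptoethanol, at identical final pH, sodium and potassium. The primary comparison will use reductant-free medium or a condition shown to give the same rate.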